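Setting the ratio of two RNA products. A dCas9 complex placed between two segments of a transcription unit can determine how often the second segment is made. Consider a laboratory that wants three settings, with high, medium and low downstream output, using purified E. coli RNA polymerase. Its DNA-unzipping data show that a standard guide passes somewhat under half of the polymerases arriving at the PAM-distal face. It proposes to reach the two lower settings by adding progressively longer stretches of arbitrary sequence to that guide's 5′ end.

The proposed additions are likely to move output in the wrong direction. A polymerase entering this face closes the DNA bubble and displaces the guide from its 5′ end. Unpaired RNA there increases passage, probably by helping the hybrid start to come apart, even when every target is initially occupied. Lower output requires an extension that pairs with the displaced DNA strand and so bridges the bubble.

**Design by pairing.** Keep the standard guide for the high setting. Try inverted repeats of five nucleotides for the medium setting and six or seven for the low, expecting roughly one fifth and one tenth of polymerases to pass. Include a noncomplementary tail as a control. Its effect is only lightly documented, and neither its length dependence nor its transfer to cells is established.

**Size the calibration.** Begin with a pilot and replicate across chambers. At 80% power and two-sided 5% significance, telling 40% from 60% takes about 100 collisions per guide, and telling 40% from 50% takes about 390.

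**Collect matched data.** Stall polymerase, bind dCas9, wash, chase, quench and unzip. Keep chase time and GreB constant, since GreB raises passage considerably.

**Remove apparent passage.** Record each chamber's initial fractions with both proteins (B), polymerase alone (A), dCas9 alone (C) and neither (N). Measure spontaneous loss separately for polymerase (r) and for each dCas9–guide complex (d). After chasing, count the fraction with polymerase more than 60 base pairs upstream of the target (U) and the fraction bare or with polymerase downstream (F). Then:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

Eviction followed by stalling is scored as removal without read-through.

**Verify the settings.** PAM-proximal passage should remain near zero, and bridging guides should abolish the PAM-distal force dip in most traces. Assign settings from the corrected values and confirm the product ratios by bulk run-off.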